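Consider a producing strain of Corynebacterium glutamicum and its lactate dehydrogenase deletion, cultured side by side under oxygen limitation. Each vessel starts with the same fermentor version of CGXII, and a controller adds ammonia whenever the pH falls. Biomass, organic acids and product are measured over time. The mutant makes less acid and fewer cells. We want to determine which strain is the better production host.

Begin with the controller. Neutralising lactic or acetic acid takes one ammonia, and succinic acid takes two. Nitrogen weighs 14 g/mol, so with acids in mol/L:

Dosed nitrogen (g/L) ≈ 14 × (lactate + acetate + 2 × succinate).

A strain making less acid therefore receives less nitrogen. Blaming its growth solely on lost NAD+ regeneration overlooks that the media have diverged.

Fermentor CGXII often omits urea, which supplies both ammonia and CO2. That CO2 could support NAD+ regeneration through succinate formation, so adequate ammonium does not exclude a benefit. Urea can restore roughly halved Δldh growth, although the mechanism is unproven and the evidence narrow. It follows that you should test it directly: run replicates of both strains with and without 5 g/L filter-sterilised urea, fixing agitation, aeration and volume.

Next, titre equals biomass multiplied by product per biomass. Since the medium may repair the first factor, shortlist on the second at a common time, checking absolute titre because small denominators inflate ratios. Finally, compare titre, yield and volumetric productivity in fed-batch, giving both strains the restorative medium.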